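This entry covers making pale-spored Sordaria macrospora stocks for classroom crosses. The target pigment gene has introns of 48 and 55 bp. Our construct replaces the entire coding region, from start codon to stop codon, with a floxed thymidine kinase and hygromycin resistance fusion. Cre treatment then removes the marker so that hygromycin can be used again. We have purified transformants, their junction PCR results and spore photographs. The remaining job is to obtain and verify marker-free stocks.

Cre excision leaves a 34 bp loxP scar, which matters when the interrupted gene must work again. In a short intron it can impair function despite preserved splice signals, so reversible designs favour a site just upstream of the start codon. That advice has limited support and mixed results across labs, and needs checking against wild type whenever restoration is intended. Here the coding region and its introns are permanently gone. Use the construct as it stands.

1. Treat protoplasts with Cre and plate on fluorodeoxyuridine, at a dose checked for this species. This selects against cells retaining thymidine kinase.
2. Plate a sample without Cre, because some resistant colonies arise without excision.
3. Run PCR with two flanking primers and one cassette primer to distinguish wild-type, marked and marker-free alleles. Expect the wild-type length minus the deletion plus the scar.
4. Repurify isolates giving both cassette and excision bands, since they probably contain mixed nuclei.
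5. Confirm hygromycin sensitivity before storing the stocks, so the marker can be reused. Spores should remain pale, as expected for a deletion.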